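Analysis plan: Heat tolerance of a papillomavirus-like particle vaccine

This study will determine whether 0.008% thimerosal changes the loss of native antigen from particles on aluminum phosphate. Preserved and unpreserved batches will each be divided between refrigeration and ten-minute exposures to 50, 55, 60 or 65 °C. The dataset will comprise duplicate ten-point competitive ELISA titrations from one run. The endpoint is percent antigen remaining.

Conventional analysis uses one preservative-free standard, but thimerosal carried onto the coated plate can reduce maximum absorbance and alter slope, potentially inflating potency. We will therefore reference each batch to its own refrigerated portion, identical in preservative content. That portion's four-parameter logistic fit will supply fixed plateaus and slope for that batch only. The endpoint will be 100 × refrigerated EC50/exposed EC50, with EC50 denoting the curve's midpoint concentration. Because the interference is unconfirmed for this antigen, we will first compare unconstrained refrigerated curves and then check each heated fit.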